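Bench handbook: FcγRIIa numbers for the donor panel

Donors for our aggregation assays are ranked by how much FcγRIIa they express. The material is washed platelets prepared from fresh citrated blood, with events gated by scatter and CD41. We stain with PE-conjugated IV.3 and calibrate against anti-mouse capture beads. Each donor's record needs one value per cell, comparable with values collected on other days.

Saturating IV.3 overcounts on cells that also carry FcγRIIb, such as basophils, and those need unlabeled aglycosylated 2B6 in every measurement tube. Platelets lack FcγRIIb, so use the ordinary stain without 2B6.

1. Titrate IV.3 on both platelets and beads, because a plateau on one does not establish a plateau on the other.
2. Incubate platelets with saturating IV.3 and anti-CD41 for about 20 minutes, then wash. Lower concentrations leave receptors uncounted. If you use Fc block, confirm that it does not weaken detection.
3. Prepare a tube with everything except IV.3 to establish the background.
4. Stain beads at the same IV.3 concentration each day, so that runs can be compared.
5. Fit log capacity to log fluorescence, convert both platelet tubes, and subtract the background.
6. Record antibody-binding sites per platelet, because one antibody may occupy two receptors.

Evidence on the cross-reaction is mixed across labs. Before extending this entry to leukocytes, check it yourself by staining B cells with and without 2B6.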